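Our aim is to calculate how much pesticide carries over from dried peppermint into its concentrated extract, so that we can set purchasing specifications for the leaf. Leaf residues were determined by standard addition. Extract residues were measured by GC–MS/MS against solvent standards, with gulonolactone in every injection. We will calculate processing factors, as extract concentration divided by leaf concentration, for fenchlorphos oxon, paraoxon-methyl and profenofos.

We will validate the numerators first, because measurement loss would resemble removal during processing and make the specifications too lenient. Both oxons can read around half their actual level, instead of high as expected. Gulonolactone may produce this suppression together with herbal matrix, even while helping profenofos. Evidence is too narrow to assume a correction for peppermint. We will therefore compare post-cleanup spikes, minus unspiked responses, with matching solvent standards, both with and without gulonolactone. Suppressed analytes will be remeasured by standard addition, checked with an independent spike, before any factor is calculated.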